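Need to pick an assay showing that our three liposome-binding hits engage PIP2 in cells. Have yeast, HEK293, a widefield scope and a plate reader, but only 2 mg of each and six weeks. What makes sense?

I'd use displacement of a single PLCδ1 PH domain fused to GFP in HEK293, backed by a PLC signaling assay on the plate reader. Yeast add a wall and strong efflux pumps, making negatives harder to interpret. Avoid tandem PH probes, which can resist real competitors.

In week one, order reagents and check solubility and toxicity by LDH release. Assuming small molecules near 500 Da, 2 mg gives 400 µL of 10 mM stock, and a 100 µL well at 30 µM uses only 0.3 µL. Freeze aliquots and check for compound fluorescence.

Spend weeks two and three imaging on polylysine-coated, glass-bottom 96-well plates. Cotransfect a red membrane marker to control for shape changes, and choose dim cells. Test 1, 3, 10 and 30 µM in serum-free buffer, imaging the same fields before treatment and at 2, 10, 30 and 60 minutes. On a widefield scope, rising cytosolic fluorescence is usually easier to measure than rim loss. Use 5 µM ionomycin with calcium present as the positive control, matched DMSO and ideally an inactive analog as negatives, and Lact-C2 to check lipid selectivity.

In weeks four and five, pretreat cells lacking the probe, which can shield PIP2, and measure Fluo-4 responses to a submaximal carbachol dose, transfecting the M3 receptor if responses are weak. Masking PIP2 should blunt the signal while sparing thapsigargin-induced calcium release. Confirm with ATP, since many amines block muscarinic receptors. If your reader lacks injectors but supports HTRF, measure IP1 accumulation instead. Leave week six for reaching three independent repeats.

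Selective displacement plus reduced signaling at nontoxic doses is good evidence of engagement, though PIP2 depletion looks similar, so have PIP2 levels measured for your best hit. Run all three through both assays, because weak binders may inhibit signaling without moving the probe. If both are negative, add the compounds to unroofed cells with purified PH-GFP, where displacement would suggest that entry was the obstacle.

If the probe won't move, yeast with partly lowered PIP2 may reveal a weak competitor, so request galactose-inducible PI3K p110α plasmids early. Look for greater compound-induced probe loss with myristoylated p110α and greater growth inhibition with the milder soluble form, each against a kinase-dead control in galactose. This may not work for every binder, so include 5 mg/mL neomycin as a positive control, using a strain without kanMX.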